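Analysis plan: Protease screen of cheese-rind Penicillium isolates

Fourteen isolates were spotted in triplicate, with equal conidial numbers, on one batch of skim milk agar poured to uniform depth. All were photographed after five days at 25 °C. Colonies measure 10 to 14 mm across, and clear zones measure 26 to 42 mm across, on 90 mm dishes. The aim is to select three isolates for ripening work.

Direct scoring understates secretion when a mold spreads over the agar it is clearing, leaving a sliver of halo or none. That situation calls for a week at 4 °C after growth, so that digestion can move beyond a halted colony. Here every zone extends at least 6 mm past the colony edge. The halos are already well exposed, and we will score the day 5 photographs as they are.

For each plate, we will measure colony diameter C and outer clearing diameter H along two perpendicular axes and average the readings. Halo width will be calculated as (H − C)/2. We will report all three quantities, giving the mean and range across each isolate's replicate plates.

Isolates will be ordered by mean width, and differences comparable to the scatter among replicates will be treated as unresolved. Because clearing is only a rough guide to activity on cheese, the leading isolates will have their culture supernatants assayed at rind pH and ripening temperature. Those assays will determine the final three.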